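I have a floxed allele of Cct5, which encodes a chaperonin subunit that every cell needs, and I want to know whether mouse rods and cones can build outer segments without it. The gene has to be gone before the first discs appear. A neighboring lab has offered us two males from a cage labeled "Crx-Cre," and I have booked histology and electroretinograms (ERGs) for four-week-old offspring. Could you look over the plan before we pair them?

Find out which construct those males carry, and use them only if it is the 219-kb BAC-Crx-Cre. The 12-kb promoter line shares the name but also recombines in the retinal pigment epithelium (RPE) and brain. Both need Cct5, so you could get retinal whorls and sick pups and wrongly blame photoreceptors. ERGs would give no warning, since either driver could abolish responses.

First cross the BAC line to a tdTomato reporter. Require labeled photoreceptors and unlabeled RPE, and note any bipolar labeling. Then breed Cre-positive flox/+ mice to flox/flox mice. With unlinked loci, expect a quarter knockouts and a quarter Cre-negative flox/flox controls.

Confirm CCT5 loss on sections, because the inner retina can mask it on blots. Assess layering and disc ultrastructure at postnatal day 9, record ERGs near day 15, and repeat histology near day 17. By four weeks, the cells may be gone.

The case for this driver rests on one gene pair, so watch weights and teeth. Absent discs in an orderly retina from a thriving pup would support your hypothesis.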